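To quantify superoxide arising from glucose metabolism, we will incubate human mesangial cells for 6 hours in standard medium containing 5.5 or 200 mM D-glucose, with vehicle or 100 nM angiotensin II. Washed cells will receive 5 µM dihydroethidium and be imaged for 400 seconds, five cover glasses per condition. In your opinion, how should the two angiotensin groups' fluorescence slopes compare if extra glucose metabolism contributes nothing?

Equal slopes would be the expectation if the two angiotensin groups differed only in how much glucose they metabolised. But going from 5.5 to 200 mM adds about 195 mOsm per litre, taking ordinary medium from roughly 290 to nearly 490. That is far beyond the usual high-glucose treatment of 25 to 30 mM, and glucose phosphorylation will have approached saturation long before it.

Your cells will shrink and then spend six hours adapting to substantial hypertonic stress. That can activate stress kinases and raise superoxide production from NADPH oxidases and mitochondria without any additional glucose being metabolised. It can also change the response to angiotensin II, so subtracting each vehicle group will not reliably cancel it. Giving both groups the same angiotensin dose does not mean that they will respond equally.

The wash adds a related difference. If you image in ordinary isotonic buffer, the adapted cells will swell abruptly while the 5.5 mM cells experience no such change. Swelling can itself stimulate oxidant production, and volume changes alter dye concentration and fluorescence during just the period covered by your 400 seconds. Using a slope removes a constant offset, but it does not remove these effects. With an osmotic step this large, they could plausibly match the metabolic effect you are seeking.

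So I would not expect the slopes to match even if extra metabolism contributes nothing. The 200 mM plus angiotensin group will most likely be steeper, although the size cannot be predicted and severe injury could flatten it. Add 5.5 mM D-glucose plus 194.5 mM L-glucose or mannitol, with and without angiotensin II, and keep each group's osmolality constant through washing and imaging. Your null prediction is that 200 mM D-glucose roughly matches that osmotic control, and only an excess over it would point to metabolism. A 25 mM series with its own osmotic control would be easier to interpret.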